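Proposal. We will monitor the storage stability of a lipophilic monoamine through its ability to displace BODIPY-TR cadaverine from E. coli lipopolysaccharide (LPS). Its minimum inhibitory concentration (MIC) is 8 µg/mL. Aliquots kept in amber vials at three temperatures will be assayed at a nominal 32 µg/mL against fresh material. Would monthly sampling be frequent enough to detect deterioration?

Review. Any schedule depends on signal tracking the amount left, and you are relying on one high dose of a greasy substance. Such substances can aggregate and give less response as their concentration grows. A plant extract, for example, can damage cell membranes at low doses yet seem benign at high ones, possibly because it precipitates.

Your aliquots could start beyond such a turning point. Losing compound might then leave fluorescence steady or even raise it, and you would declare a decaying stock sound.

Amphiphiles with one charge can displace plenty of probe at a quarter of the MIC, whereas the reading can drop from around twice the MIC. The probable reason is self-quenching in micelles containing both compound and LPS, so an LPS-free blank offers no assurance.

Please titrate fresh material from 1 to 32 µg/mL first. Provided that the curve rises through 1, 2, 4 and 8 µg/mL, assay stored aliquots at those doses against a fresh curve. Begin monthly, and shorten the interval if the curves separate quickly.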